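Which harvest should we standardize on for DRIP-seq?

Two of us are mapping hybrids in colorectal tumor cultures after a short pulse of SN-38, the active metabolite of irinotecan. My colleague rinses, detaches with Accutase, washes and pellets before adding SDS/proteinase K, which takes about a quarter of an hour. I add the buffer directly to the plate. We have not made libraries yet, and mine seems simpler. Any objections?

Use your colleague's harvest, because those drug-free minutes let topoisomerase I close the DNA breaks that SN-38 was holding open. Direct lysis destroys the enzyme mid-reaction. The permanent nicks left behind are thought to release adjacent hybrids during purification, so your map could miss the very sites that respond. Untreated plates have few of these nicks, which means that using one protocol throughout does not remove the bias.

Write the timing into your shared procedure. Start a timer at drug removal, rinse with warm PBS, detach gently, wash and pellet in drug-free solutions, and add room-temperature lysis buffer at 15 minutes for every sample. Avoid chilling during that period, since resealing needs an active enzyme. If you prefer scraping, rinse and incubate in fresh medium for 15 minutes at 37°C first.

Support for this interval is limited to selected loci after camptothecin. Before paying for libraries, compare both harvests by DRIP-qPCR at highly expressed genes, where the slower one should show stronger induction. Report the delay with the exposure time, because hybrid levels can shift while you wait.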